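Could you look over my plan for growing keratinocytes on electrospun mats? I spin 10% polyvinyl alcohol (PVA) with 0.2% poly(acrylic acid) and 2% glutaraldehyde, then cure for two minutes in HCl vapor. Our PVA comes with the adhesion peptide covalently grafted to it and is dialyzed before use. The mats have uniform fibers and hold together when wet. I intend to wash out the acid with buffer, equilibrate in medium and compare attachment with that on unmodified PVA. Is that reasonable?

Yes, go ahead with the buffer wash. The first liquid matters when free peptide has simply been blended into this kind of spinning solution. Curing leaves that peptide able to leach out, so such mats need 12 hours in 1 M NaOH before any washing. Your peptide is already bonded to the polymer that forms the crosslinked fibers, and dialysis has removed the unbound material. A strong base soak would expose your conjugate to harsh conditions for no reason.

Wash with buffer, then with medium until the pH stays at that of fresh medium. Mount the mats, disinfect them by your usual procedure and equilibrate them in medium at 37 °C before seeding. Because you use glutaraldehyde, test a mat extract for cytotoxicity and add a quench if needed.

Process the unmodified PVA identically. A few hours after seeding, shake the plates at 50 rpm for 10 minutes and count both attached and floating cells. Cells settle loosely even on plain PVA, so counting without shaking could hide the benefit of your grafted peptide.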